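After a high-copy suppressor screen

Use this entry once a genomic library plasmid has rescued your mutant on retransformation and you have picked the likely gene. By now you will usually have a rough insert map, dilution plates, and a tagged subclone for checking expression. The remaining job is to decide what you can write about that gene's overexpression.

Look at whether the gene touches an insert boundary. Vector sequence can give its protein a new end, and a C-terminal tag can mimic that change, making false confirmation possible.

1. Sequence both boundaries, verify the start and stop, and translate any overrun. Even small changes create a mutant allele.
2. Above all, clone the unmodified, full-length gene into the same vector with its native promoter and 3′ UTR. This directly tests extra normal protein, which blots cannot do.
3. Plate it with the hit, tagged subclone, and empty vector, because media affect rescue. Matching rescue supports dosage.
4. If it fails, recreate the library allele and add an unrelated tail to the complete protein. Keep flanks identical to isolate coding effects.
5. If both rescue, credit the altered end. If only the recreation does, separate truncation from extension. If it fails, recheck the remaining insert and absent regulatory DNA.
6. For enzymes, inactivate the hit and a rescuing subclone to test catalysis, confirming that protein levels persist.
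7. Name the allele that works. How often ends matter is unknown, so check every hit.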